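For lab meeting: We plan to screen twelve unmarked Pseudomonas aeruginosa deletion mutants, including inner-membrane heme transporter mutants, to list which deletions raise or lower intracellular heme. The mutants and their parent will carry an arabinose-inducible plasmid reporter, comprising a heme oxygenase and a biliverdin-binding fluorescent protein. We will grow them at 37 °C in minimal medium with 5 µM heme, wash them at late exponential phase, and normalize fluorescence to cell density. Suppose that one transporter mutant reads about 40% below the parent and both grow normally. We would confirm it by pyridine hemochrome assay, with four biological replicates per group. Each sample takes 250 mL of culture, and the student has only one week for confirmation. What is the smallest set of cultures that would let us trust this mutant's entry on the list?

The obvious set is four cultures each of the parent and mutant, using the strains from the screen. I want to know whether that could confirm the drop and still leave a wrong entry.

The mutant might induce the reporter poorly or carry fewer plasmid copies, but hemochrome measures heme chemically and would expose that. Normal growth and matched harvests argue against a growth-stage artifact. An unmarked deletion makes polarity less likely. A secondary mutation remains possible without complementation, but lower heme is an unsurprising result of losing a heme transporter, so I would not spend the week there.

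What troubles me more is that the reporter destroys heme to make its signal. The parent might replace that loss through uptake, while a transporter mutant might not. Without this drain, endogenous synthesis could keep the mutant's heme entirely normal. If so, fluorescence and hemochrome would agree in the screening strains, yet both would describe a shortage that exists only with the reporter. Having the same plasmid in both strains does not cancel this, and normal growth does not exclude it.

The list makes a claim about the deletion itself, so I need the strains without the plasmid, which should already be in the freezer. Omitting arabinose is less secure because the promoter can leak. Adding reporter-bearing groups would help explain a discrepancy, but is unnecessary for deciding the entry.

I would grow eight cultures, four of the plasmid-free parent and four of the plasmid-free mutant, each from a separate colony. That takes 8 × 250 mL = 2 L, with the screen's medium, 5 µM heme, temperature and harvest stage, and should fit the week. My one precaution is to wash the pellets thoroughly and identically, since adsorbed heme could mask a difference.

If the mutant has clearly less heme per unit biomass, list the deletion as lowering it. Otherwise, record lower reporter signal with heme unconfirmed, because total heme can hide a change in the small available pool. I tentatively expect a drop smaller than 40%, and am fairly confident that these are the right eight cultures.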